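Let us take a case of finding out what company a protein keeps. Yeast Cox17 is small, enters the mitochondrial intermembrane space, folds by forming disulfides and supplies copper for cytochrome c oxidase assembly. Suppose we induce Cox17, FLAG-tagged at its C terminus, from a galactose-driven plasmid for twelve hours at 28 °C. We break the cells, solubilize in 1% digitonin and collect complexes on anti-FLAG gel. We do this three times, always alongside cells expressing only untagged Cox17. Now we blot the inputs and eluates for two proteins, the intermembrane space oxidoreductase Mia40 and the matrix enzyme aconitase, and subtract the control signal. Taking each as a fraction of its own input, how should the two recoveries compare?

I start from what affinity purification was built for, which is stable complexes whose bait tolerates a tag and whose partners stay attached through washing. I need to ask whether Cox17 has those properties.

The tag gives me brief pause, since Cox17 has only about seventy residues. But FLAG adds just eight, and it sits at the C terminus, whereas Mia40 recognises an internal hydrophobic motif and a nearby cysteine. To erase the difference between my two blots, the tag would have to prevent that recognition almost entirely, which seems unlikely. Slower folding might even prolong the contact, and impaired copper delivery would not stop it, because Mia40 acts earlier.

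Then I wonder about stability, since Mia40 handles its substrates and releases them. Fortunately, the intermediate is joined by a disulfide, which survives digitonin in the absence of reductant, and prolonged induction keeps supplying new substrate. With no thiol blocker mentioned, some of that intermediate could resolve or form after lysis. That could alter the yield appreciably, but it would hardly favour aconitase. Likewise, excess Cox17 left in the cytosol would dilute the useful bait without reversing the order.

Aconitase lives across the inner membrane, which Cox17 does not cross, and it has no role in Cox17 import or folding. The two meet once the membranes dissolve, but I see no reason for specific binding. Its abundance may give a faint background band, which the untagged subtraction should largely remove.

So I expect Mia40 recovery to be clearly higher than aconitase recovery. Mia40 should give a reproducible but modest fraction of its input, perhaps a few percent or less as a rough guess, while aconitase should be around zero. I would run reducing gels for the comparison, so that Cox17-linked Mia40 is counted in the main Mia40 band.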